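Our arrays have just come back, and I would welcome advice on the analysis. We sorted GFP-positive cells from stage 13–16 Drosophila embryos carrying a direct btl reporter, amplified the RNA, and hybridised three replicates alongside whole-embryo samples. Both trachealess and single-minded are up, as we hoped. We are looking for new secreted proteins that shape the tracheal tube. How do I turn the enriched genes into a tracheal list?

The usual first move is to subtract a midline profile, but that cannot make these data tracheal. The btl enhancer is also active in endoderm, lateral ectoderm and amnioserosa, and sorting takes any sufficiently bright cell. In such a mixture, trachealess may merely double.

Call your list "reporter-positive", and confirm each secreted candidate by in situ hybridisation. Evidence across constructs is thin, so inspect yours at high gain at every collected stage, and check your arrays for markers of each glowing tissue. For a specifically tracheal profile, sort again with a validated, narrower label.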